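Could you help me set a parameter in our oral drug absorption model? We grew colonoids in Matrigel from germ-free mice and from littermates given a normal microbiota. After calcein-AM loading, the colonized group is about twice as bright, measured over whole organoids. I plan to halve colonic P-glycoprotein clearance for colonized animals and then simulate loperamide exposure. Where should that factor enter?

Leave it out, because even its direction could be wrong. Colonization can strongly induce carboxylesterases alongside P-glycoprotein. Esterases generate calcein fluorescence, so brightness can rise while pumping increases. Your colonoids probably also export into their own lumens, which you included in the measurement.

Grow each mouse's cells on permeable inserts, confirm polarity and barrier integrity, and measure digoxin permeability both ways, with and without tariquidar. Digoxin needs no activation. Divide basolateral-to-apical by apical-to-basolateral permeability, and check that tariquidar brings this ratio toward one. Fit your parameter to the inhibitor-sensitive transport.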